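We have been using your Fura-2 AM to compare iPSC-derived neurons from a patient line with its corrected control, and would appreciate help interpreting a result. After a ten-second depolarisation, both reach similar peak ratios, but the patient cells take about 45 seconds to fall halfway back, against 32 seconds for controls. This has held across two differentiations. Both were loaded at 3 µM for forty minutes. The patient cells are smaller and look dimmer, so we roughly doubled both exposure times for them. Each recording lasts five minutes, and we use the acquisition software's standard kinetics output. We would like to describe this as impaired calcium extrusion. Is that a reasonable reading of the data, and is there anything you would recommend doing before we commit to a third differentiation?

Your data support slower recovery of the Fura-2 signal, but not yet impaired extrusion. The first thing to exclude is unequal dye loading, because Fura-2 buffers calcium and more dye slows recovery. Smaller cells can look dimmer while holding a higher concentration, and that bias would repeat across differentiations.

I would start with the recordings you already have:

- Subtract background from each wavelength before taking the ratio. Doubling both exposures should preserve the starting ratio, but background distorts dim cells more.
- Compare baseline drift between the lines, since the patient cells received twice the light. The 340 and 380 signals can fade at different rates, and upward ratio drift makes recovery look slower, downward faster. If it is appreciable, fit an exponential D(t) to a quiet pre-stimulus field average, extrapolate, and multiply each cell's ratio by D(0)/D(t). Leave out the final frames, where calcium may still be raised. Short baselines extrapolate poorly, so check against unstimulated recordings at each exposure.
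- Recalculate half-recovery from the end of depolarisation, using actual timestamps and each cell's own baseline. Longer exposures may have changed the frame interval, and the software may mishandle a plateau.
- Compare cells of similar size, and summarise by coverslip and differentiation, since smaller neurons may be less mature.

The most useful next experiment is to load both lines at 1, 2 and 3 µM, allow 30 minutes for de-esterification, and image with identical settings. Plot half-recovery against dye content, estimated from fluorescence at 360 nm corrected for cell volume. If the lines fall on one curve, buffering is the likely explanation. A gap that persists towards low loading points to biology. Finish with ionomycin to check that the matching peaks do not simply reflect saturation, and use Fura-FF if they do.

If the difference holds, separate the mechanisms:

- Test for continuing influx by switching to calcium-free buffer with 0.5 mM EGTA as the stimulus ends.
- Test ER uptake with 1 µM thapsigargin, and mitochondrial uptake and release with a brief application of 1 µM FCCP plus oligomycin.
- With those routes blocked, compare recovery over the same calcium range. A remaining deficit supports impaired extrusion, and replacing sodium with NMDG helps separate exchanger from pump activity.

Run the loading series on spare coverslips if you have them, or build it into the third differentiation. Until then, I would write "slower recovery of depolarisation-evoked calcium signals".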